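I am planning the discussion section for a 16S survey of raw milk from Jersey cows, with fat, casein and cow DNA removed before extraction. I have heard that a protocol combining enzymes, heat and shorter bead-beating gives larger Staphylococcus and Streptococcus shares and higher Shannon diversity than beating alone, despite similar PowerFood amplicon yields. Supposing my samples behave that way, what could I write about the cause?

I can credit the whole protocol: lysozyme plus mutanolysin, proteinase K, heat, beads and column. The enzymes probably drive the shift, possibly by weakening walls that survive beating, though longer beating might instead release more DNA from other tough organisms. Labs' results differ, so before crediting enzymes I need triplicates with and without them, everything else identical. Claiming accuracy requires a whole-cell mock containing both genera, Gram-negatives and Corynebacterium. I will try gentle and hard beating on that, choose whichever best matches its known composition, and meanwhile attribute any shift to the combined procedure.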